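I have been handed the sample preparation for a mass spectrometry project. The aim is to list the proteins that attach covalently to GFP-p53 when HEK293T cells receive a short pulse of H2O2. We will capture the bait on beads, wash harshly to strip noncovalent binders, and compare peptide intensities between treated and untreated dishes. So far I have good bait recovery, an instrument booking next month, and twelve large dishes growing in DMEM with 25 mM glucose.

The spectrometer can only identify partners still attached at harvest. In this medium, peroxide may leave hardly any, probably because glucose-derived NADPH keeps disulfides reduced. Pulsing in buffer would not fix that. I will expand the cells in 5.6 mM glucose and pulse them in it too, then block thiols before lysis.

Support for this comes from limited blots, so I will check small pulldowns first, comparing the current medium with one night and several days in low glucose, each with untreated controls. That will set the conditions for scaling up.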